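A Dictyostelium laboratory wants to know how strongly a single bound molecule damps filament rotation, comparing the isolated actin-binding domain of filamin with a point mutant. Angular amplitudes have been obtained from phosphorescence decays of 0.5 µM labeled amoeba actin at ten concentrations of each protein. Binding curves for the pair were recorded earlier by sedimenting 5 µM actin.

The two assays differ tenfold in actin concentration. At low occupancy v, restriction is Δθ = e·v, where e is the effect per molecule. Dividing by predicted occupancy therefore gives

e(apparent) = e × v(actual)/v(predicted).

If binding is half the prediction, e appears halved. Depletion correction cannot guarantee a ratio of one, because it still assumes that Kd and Bmax transfer. The ratio can also differ between constructs, so it need not cancel. Too little is known to predict it. Hence, sediment each protein throughout its titration at 0.5 µM actin under the phosphorescence conditions, and use measured v.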